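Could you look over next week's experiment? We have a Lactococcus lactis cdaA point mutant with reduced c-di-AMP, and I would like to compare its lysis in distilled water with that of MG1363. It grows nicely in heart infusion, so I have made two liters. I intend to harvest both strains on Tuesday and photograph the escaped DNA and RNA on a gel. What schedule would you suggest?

Make a different broth for Tuesday, because cells raised in heart infusion may survive water well enough to hide your phenotype.

On Monday, start both strains in static GM17 at 30°C. Prepare GY from 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter, leaving out NaCl.

On Tuesday, subculture each a hundredfold into GY. This is the step that matters most. Set up extra mutant tubes containing 0.05 to 0.2 M NaCl as rescue controls.

When the OD600 reaches 0.5, spin 1.5 mL at 12,000 × g for 3 minutes. Wash with 0.1 M potassium phosphate, pH 6.5, containing 10 mM MgSO4, then with that buffer at one-tenth strength. Resuspend in 100 µL water and, within a minute, spin at 17,000 × g for 3 minutes. Load 20 µL of supernatant.

I expect the unsalted mutant to release the most. Your allele may differ from the few characterized, so take some heart infusion cultures through alongside to see how much the medium matters.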